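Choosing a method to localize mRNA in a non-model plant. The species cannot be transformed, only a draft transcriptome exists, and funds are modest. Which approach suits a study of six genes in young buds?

Use chromogenic in situ hybridization with DIG-labelled RNA probes on wax sections. It needs no transformation, works from partial sequences and avoids bud autofluorescence.

Amplify and sequence 400 to 800 bp per gene, avoiding conserved domains because your draft may be missing paralogues. A T7 promoter on the reverse primer saves cloning. Vacuum infiltrate descaled buds with 4% paraformaldehyde, fix overnight, cut 8 µm sections and hybridize at 50 to 55 °C. Optimize with histone H4 first, include sense controls, and compare genes on neighbouring sections. Colour staining may miss scattered expressing cells, so if a domain's exact limit matters, check the same probe on cleared whole primordia with tyramide-amplified fluorescence and confocal imaging.

HCR is better than colour staining if you need to show overlap within the same cells, but check autofluorescence before buying reagents. If you only need to know which organ expresses each gene, RT-qPCR on dissected parts is quicker.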